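The FLAG tag is only eight amino acids long, but adding it to a peptide can stop the enzyme ProcM from forming a ring there. Its concentrated charge is possibly responsible. A more neutral tag lets the supposedly inactive enzyme do its job.

Microbiologists meet something similar when tracking proteins that bacteria deliver into host cells. A reporter fused to one end can hinder delivery, perhaps by disturbing folding or covering a signal, while the other end works. Both negative results originate in something the experimenter attached.

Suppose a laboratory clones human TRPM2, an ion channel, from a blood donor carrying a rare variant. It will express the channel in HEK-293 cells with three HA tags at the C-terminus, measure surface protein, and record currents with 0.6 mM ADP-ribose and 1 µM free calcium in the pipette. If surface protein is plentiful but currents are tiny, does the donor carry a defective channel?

The molecule tested would be the donor's protein plus an extension, and an extension's size or charge can interfere with interactions that no abundance measurement sees. The HA repeats are the counterpart of FLAG and the reporter, and channel opening is the counterpart of ring formation and delivery.

Even normal human TRPM2 reaches the surface with this tag but yields greatly diminished currents and almost no response to hydrogen peroxide. The repeats probably perturb NUDT9H, a neighbouring domain required for opening. An innocent variant could thus be declared harmful.

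The repair requires neither a different epitope nor a different end. Keeping one HA copy, followed at once by a stop codon, largely restores function. The laboratory should build variant and reference channels that way, include untagged and mock controls, and compare current per unit of cell capacitance before judging the variant.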